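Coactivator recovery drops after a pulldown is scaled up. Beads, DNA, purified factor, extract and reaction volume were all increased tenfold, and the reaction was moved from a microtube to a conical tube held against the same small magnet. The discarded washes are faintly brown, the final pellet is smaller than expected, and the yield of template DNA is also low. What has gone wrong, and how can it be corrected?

You are almost certainly discarding beads with the washes. The brown colour is magnetic beads, and losing them explains the small pellet and low recovery of both DNA and coactivator. Magnetic force falls steeply with distance, so the small magnet cannot clear a wide conical tube.

1. Use a magnet designed for that tube. Alternatively, incubate in bulk and split into 1 mL portions for capture in microtubes.
2. Spin briefly to bring beads down from the cap, then allow about 2 minutes on the magnet for microtubes or 5 to 10 minutes for conicals, keeping everything cold. Viscous extract may need longer.
3. Check that the liquid is clear against white paper, then pipette it off with the tube still on the magnet.
4. Pool the beads into one or two microtubes for washing. Keep wash times close to the original, since prolonged washing can strip coactivators.
5. Save all supernatants and put them back on the magnet to catch stragglers.

If capture remains slow, pellet the beads at about 1,000 g for 2 to 3 minutes and transfer them to a microtube.

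Run the original small reaction alongside and compare coactivator recovered per unit of template. If DNA recovery returns but that ratio is low, improve mixing during binding, or simply run ten small reactions and pool the eluates.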